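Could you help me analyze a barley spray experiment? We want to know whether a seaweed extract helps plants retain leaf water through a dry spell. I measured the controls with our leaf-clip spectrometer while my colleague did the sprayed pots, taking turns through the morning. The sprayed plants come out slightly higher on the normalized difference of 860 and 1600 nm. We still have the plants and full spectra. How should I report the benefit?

First establish whether you both clipped the same surface. On wheat flag leaves, the underside's stronger near-infrared and weaker 1600 nm reflectance inflate your index, even though the main water absorption bands make the top look wetter. Leaf construction probably explains this, and it could imitate your benefit.

That pattern needs checking in barley. Remeasure leaves from each group on both surfaces, test the paired gap, and compare treatments surface by surface. Also invert the PROSPECT model for equivalent water thickness, which appears robust to orientation in wheat. If your pairs agree on it, use it to reanalyze the original spectra.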